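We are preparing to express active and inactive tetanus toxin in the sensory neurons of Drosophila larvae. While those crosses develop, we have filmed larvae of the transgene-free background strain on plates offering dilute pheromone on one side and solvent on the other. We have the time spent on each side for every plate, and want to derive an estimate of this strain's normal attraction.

Most people would simply average the plate scores, and here that is correct. Each plate gives p = (pheromone time − solvent time)/total time. Write p = N − d + e, where N is normal attraction, d is any loss from toxin expression, and e is noise averaging zero.

In larvae expressing even inactive toxin, d can be positive, so their mean can underestimate N. These larvae carry no transgene, which makes d zero. The expected score is therefore N. Report the ordinary mean with its confidence interval across plates.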